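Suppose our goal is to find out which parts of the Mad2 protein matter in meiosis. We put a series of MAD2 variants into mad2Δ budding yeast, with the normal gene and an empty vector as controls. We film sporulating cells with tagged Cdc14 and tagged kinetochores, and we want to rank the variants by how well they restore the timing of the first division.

Think about your empty vector control. Without Mad2, or Mad1, Cdc14 frequently escapes the nucleolus before kinetochores form two clusters. Losing Mad3 doesn't do that. Your baseline would therefore look misleadingly fast, distorting every rescue score.

So swap in Rec8-GFP, and let the onset of steep, sustained bulk cohesin loss define anaphase I. Then give each variant two scores: the time from reclustering to splitting, and the time from splitting to cohesin loss. Deletion stretches the first and compresses the second, so a normal total doesn't prove rescue.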